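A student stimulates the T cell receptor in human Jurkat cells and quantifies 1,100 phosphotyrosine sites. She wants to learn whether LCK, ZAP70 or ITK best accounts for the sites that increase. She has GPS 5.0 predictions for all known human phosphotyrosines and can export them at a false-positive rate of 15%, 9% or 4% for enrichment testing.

GPS 5.0 tyrosine substrate sets overlap more at 4% than at 15%, even across kinase families.

1. Why might that happen? Top scores may fall on shared, well-studied sites, so tightening preferentially removes distinguishing ones. This remains unproven.

2. What should she measure? For each predictor, class and cutoff, she should count kinases with any pairwise intersection-over-union of about 0.5 or more. She should also check whether high-stringency assignments per site increase with database listings, suggesting study bias.

3. Which export should she use? Starting from 15%, she should choose whichever minimises overlap with acceptable coverage.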